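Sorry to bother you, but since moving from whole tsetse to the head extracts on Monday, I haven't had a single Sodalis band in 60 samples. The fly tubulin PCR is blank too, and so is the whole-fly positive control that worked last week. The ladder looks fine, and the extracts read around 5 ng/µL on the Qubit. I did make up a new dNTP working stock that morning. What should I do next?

The new dNTP stock is the prime suspect. Your previously good control failed too, and tubulin is blank, which points to a shared PCR ingredient. The head extracts have enough DNA at 5 ng/µL, so don't re-extract them.

Run a small tubulin PCR on the whole-fly control, two head extracts and water, once with Monday's dNTPs and once with an old or borrowed aliquot that works. If only the trusted aliquot gives bands, discard Monday's stock. Check the dilution and that all four nucleotides went in: for 10 mM each, mix 10 µL of each 100 mM stock with 60 µL of water, then use 0.5 µL per 25 µL reaction to give 200 µM each.

If both sets fail, try a colleague's working master mix with fresh primer dilutions and another positive DNA, and check the cycler program. If the control recovers but the heads stay blank, try them at 1:5 and 1:10 to relieve inhibition, since insect eye pigments can interfere with PCR.

Once tubulin works, rerun all 60, as the current results aren't valid negatives. Heads may carry less Sodalis than whole flies, so fewer or fainter bands at that stage could be real.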